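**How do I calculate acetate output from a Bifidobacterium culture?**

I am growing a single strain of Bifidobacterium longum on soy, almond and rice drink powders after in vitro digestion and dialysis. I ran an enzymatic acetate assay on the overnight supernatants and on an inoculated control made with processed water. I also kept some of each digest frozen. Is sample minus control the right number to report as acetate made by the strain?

**Best answer**

A final acetate reading is whatever was there initially, plus what the cells made, minus anything they used. Food digests can still contain acetate after dialysis, so your tubes may have begun above the control. Sample minus control would credit that entire gap to the strain.

Next time, remove an aliquot from every tube on inoculation, pellet the cells at once, and freeze the liquid for assay. Find the overnight change in each tube, then take away the control's change. Do this separately for soy, almond and rice, and give the initial values and replicate spread too.

For the existing cultures, assay your frozen digests. Multiply each concentration by the fraction of the culture it occupied, then add the contributions of the medium and starter. For example, a digest containing 15 mM used at one fifth of the volume would supply 3 mM before any growth. Label these baselines as estimates.

Little is known about how much acid different preparations retain, so let your own assay decide whether it is small enough to ignore.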